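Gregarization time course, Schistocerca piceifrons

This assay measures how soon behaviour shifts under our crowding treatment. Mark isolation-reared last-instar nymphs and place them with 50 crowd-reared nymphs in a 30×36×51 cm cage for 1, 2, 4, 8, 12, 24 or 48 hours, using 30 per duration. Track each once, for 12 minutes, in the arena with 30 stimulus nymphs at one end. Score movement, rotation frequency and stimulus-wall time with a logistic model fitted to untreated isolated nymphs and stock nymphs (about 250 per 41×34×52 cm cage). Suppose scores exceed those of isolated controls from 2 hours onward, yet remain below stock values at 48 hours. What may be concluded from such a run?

Under this crowding treatment, behaviour shifts detectably towards the gregarious state within 2 hours, but the shift is still incomplete at 48 hours. The first conclusion follows from the comparison with isolated controls and the second from the comparison with stock nymphs. A smaller change at 1 hour could have gone undetected. Because each nymph is tested once, familiarity with the arena cannot explain the trend.

Could fifty companions be too few? The treatment cage holds about 55 litres, giving roughly one companion per litre against about 3.5 in stock cages. However, the stimulus comes from touching, seeing and smelling other locusts, and fifty active nymphs that gather on food and perches provide repeated encounters. The rise at 2 hours shows that they are effective. Density would need varying to establish the fastest change the species can achieve, but this assay measures the response to one defined treatment. Report an early onset and partial behavioural gregarization over two days, stating the cage size and number of companions.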